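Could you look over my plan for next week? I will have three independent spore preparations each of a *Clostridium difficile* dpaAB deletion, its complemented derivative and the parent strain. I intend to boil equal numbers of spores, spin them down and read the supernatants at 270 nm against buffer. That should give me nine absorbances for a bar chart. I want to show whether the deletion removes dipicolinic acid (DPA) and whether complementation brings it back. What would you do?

Supernatants from dpaAB spores can absorb strongly at 270 nm although the spores hold almost no DPA. They can exceed wild type before any boiling, so your chart could wrongly show DPA in the deletion and obscure the rescue.

Split all nine preparations into two equal aliquots, each with about 2 × 10^7 spores in 1 ml of buffer. Boil one for an hour while the other sits at 37°C. Pellet, read the supernatants and calculate boiled A270 minus unboiled A270. The background varies between preparations, so never share an unboiled control among replicates. Report the raw readings too, because a high starting value or a small rise signals trouble.

Then confirm with terbium fluorescence, which eliminates the false signal. Add 10 µl of each supernatant to 115 µl of 1 mM Tris and 150 mM NaCl, with and without 800 µM terbium chloride. After 15 minutes, excite at 270 nm and read emission at 545 nm.

Chart the terbium-dependent signal, and claim rescue if it is low in the deletion and returns toward the parent's level with complementation.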